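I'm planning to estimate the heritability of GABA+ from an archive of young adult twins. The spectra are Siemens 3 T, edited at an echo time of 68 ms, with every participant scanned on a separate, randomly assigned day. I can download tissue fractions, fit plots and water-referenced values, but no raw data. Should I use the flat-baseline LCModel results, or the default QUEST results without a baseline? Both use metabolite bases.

Best answer. People will worry that shared sessions make twins look alike, but random scheduling removes that concern. Look instead at what both models take for granted, namely which signals exist. When such a given is false, the estimated quantities shift to cover for it. In plant virology, wrongly taking two reporter colours as equally common makes the estimated number of genomes founding a cell's infection too low.

Your bases leave out macromolecules and a feature at 3.2 ppm. Flat-baseline LCModel leaves visible residual peaks and largely excludes that feature. QUEST probably fattens GABA to cover both, so your heritability could partly describe a signal of unknown origin.

Take LCModel, even if its residuals look worse, because the cleaner QUEST fits tend to follow individual differences less well. Confirm in the plots that GABA stays clear of 3.2 ppm and that the baseline doesn't rise under 3.0 ppm. Then rank-correlate both sets of values, without tissue correction, against grey matter fraction, bootstrapping whole twin pairs. With about 60 people, each correlation is uncertain by roughly ±0.25, so go by the plots if the archive is small.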